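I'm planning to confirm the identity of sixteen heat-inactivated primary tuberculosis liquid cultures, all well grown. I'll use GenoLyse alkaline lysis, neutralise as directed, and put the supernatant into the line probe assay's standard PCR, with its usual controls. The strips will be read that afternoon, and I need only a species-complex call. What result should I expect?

You are putting a chemically battered sample straight into an assay, which raises the question of how much of its original structure remains. Often more does than people suppose, and that matters when they would otherwise abandon a measurement needing that structure. With these cultures, people reject GenoLyse for Illumina DNA Prep because tagmentation needs double strands. Yet after ethanol precipitation and bead clean-up, it can give results comparable to CTAB. Enough usable DNA evidently survives or re-forms, though how is unknown.

The same may happen in your tubes, but it can't change your answer, because your readout begins with PCR. The first heating step separates any paired strands, and primers copy the template whichever state it arrived in.

Expect normal amplification and the tuberculosis complex band from cultures that contain it. Use the supernatant as the kit directs, and read the strips against your usual controls.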